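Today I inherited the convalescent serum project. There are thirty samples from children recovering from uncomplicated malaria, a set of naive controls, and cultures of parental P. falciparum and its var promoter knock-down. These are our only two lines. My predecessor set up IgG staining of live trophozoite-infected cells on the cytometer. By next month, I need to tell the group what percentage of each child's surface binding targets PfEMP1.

My first thought is to subtract one line from the other, but that assumes the knock-down surface has no PfEMP1. Some apparently persists, so I could come out 10–20 percentage points low.

An SBP1 knockout would be better, but we have none. Trypsin sounds too indiscriminate until I consider concentration. PfEMP1 is usually cut at 10 µg/mL, while RIFINs are reported to survive there and succumb at 1 mg/mL.

So I will incubate both stage-matched lines with and without 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C. Inhibitor, washing and 1:10 serum follow. For reactive sera, I will remove uninfected-cell and naive backgrounds, then calculate **100 × (P − T)/P**, where P is mock parental and T is treated knock-down. The simple subtraction goes beside it as my conservative estimate.

The case for residual PfEMP1 is indirect and thin. I want to see a plateau over 0, 5 and 10 µg/mL, plus intact RIFIN and STEVOR bands. If our variant resists trypsin, I cannot use this correction.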